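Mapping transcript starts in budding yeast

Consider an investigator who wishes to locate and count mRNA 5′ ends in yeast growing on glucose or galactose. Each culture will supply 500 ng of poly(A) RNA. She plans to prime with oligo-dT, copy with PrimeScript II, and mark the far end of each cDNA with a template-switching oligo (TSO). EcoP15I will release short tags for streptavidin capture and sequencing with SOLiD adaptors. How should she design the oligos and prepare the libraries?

Both the TSO and the oligo-dT primer should carry 5′ biotin-TEG. The logic of capture suggests modifying the TSO alone, but an unmodified oligo-dT primer can be expected to give rise to byproducts that include its own sequence. Biotin-TEG on the primer suppresses them. The practice is founded on laboratory experience, and its mechanism remains open. The group may hinder template switching at the primer's free end, or it may obstruct later amplification, cutting or ligation of the byproducts. Retaining it through the first PCR allows for either.

**Design.** The primer contains an EcoP15I site and 20 bases of oligo-dT. The TSO is a DNA/RNA oligo containing a PCR handle that the primer lacks, an EcoP15I site and three riboguanosines at its 3′ end. A third biotin-TEG oligo, matching the TSO, serves as a PCR primer.

**First strand.** More than 100 ng of poly(A) RNA is incubated with PrimeScript II for 60 minutes at 42°C, in a 10 µl reaction containing the TSO and oligo-dT primer at 1.2 µM each. The RNA is then hydrolyzed.

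**Second strand.** Three PCR cycles are run with the modified oligo-dT primer and the TSO-matching primer, both at 0.3 µM, and the product is purified.

**Tag release.** The cDNA is digested for 16 hours at 37°C with 10 units of EcoP15I in 50 µl. Fragments are bound to streptavidin and ligated to 100 pmol of an adaptor bearing a degenerate two-base 5′ overhang.

**Selection.** With biotin at both ends of the cDNA, the beads can collect poly(A)-end fragments along with the desired tags. The 5′ ends are therefore selected by twelve cycles of PCR between the TSO handle and the ligated adaptor.

**Sequencing.** The product comprising both adaptors and the tag, about 97 bp, is recovered from a gel. The investigator reads 25 bases from the ligated adaptor, maps them, and counts tags at each start site in the two media.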